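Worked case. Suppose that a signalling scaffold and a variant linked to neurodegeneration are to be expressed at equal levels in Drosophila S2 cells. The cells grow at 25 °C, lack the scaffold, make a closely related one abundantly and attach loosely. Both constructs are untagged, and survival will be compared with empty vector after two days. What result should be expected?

Interference from a tag can be dismissed, because neither construct has one. The less obvious feature is that the introduced protein joins a resident one that may do the same work. Two interchangeable proteins can together exceed a safe level of activity, which is the probable reason that normal proteins sometimes kill such hosts.

If the two fly scaffolds overlap in this way, survival could fall equally with both constructs, and the variant would be misclassified as benign. Whether they do cannot be predicted from relatedness alone.

The experiment should therefore test whether the paralog makes wild type toxic and thereby masks a gain of function. Pretreat cells with control or paralog-directed double-stranded RNA, then transfect each set with vector, wild type or variant. Confirm depletion at harvest, and ensure that depleted vector cells remain healthy. Normalise survival to vector within each pretreatment. A merely inactive variant should resemble vector, whereas one with a toxic gain of function should go on killing after knockdown has made wild type harmless.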